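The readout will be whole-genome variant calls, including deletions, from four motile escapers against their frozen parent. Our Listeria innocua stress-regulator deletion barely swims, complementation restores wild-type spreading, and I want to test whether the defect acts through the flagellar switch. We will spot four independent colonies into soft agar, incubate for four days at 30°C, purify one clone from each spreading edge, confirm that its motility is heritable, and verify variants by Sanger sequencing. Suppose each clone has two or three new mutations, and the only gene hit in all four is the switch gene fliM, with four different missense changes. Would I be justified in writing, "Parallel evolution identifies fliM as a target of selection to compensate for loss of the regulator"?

The first concern is whether the four hits are independent. Separate founding colonies and four different substitutions rule out a single pre-existing variant, while comparison with the frozen parent and Sanger verification dispose of background differences and calling errors. Chance is also implausible. With about ten mutations scattered over roughly 3,000 genes, hitting one gene in all four clones would be extraordinary without selection. Complementation ties the original defect to the deletion, so the evidence that fliM was selected in this strain would be strong.

The remaining issue is what it was selected for. The phrase "to compensate for loss of the regulator" attributes that selection to the deletion. Yet four days in soft agar, followed by picking from the edge, selects for faster spreading in any strain that can swim. The wild type need not be optimal in this setting, and FliM substitutions can alter switching frequency and bias, which govern how cells negotiate the agar mesh. The same gene might therefore be selected with the regulator intact, and its variants might improve a weak swimmer's spreading without touching the cause of its defect.

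Nothing in the plan excludes this. Heritability, complementation and parallel hits are expected under both readings. The severity of the defect makes true suppression plausible, but even a general improvement could carry a clone to the edge. This ambiguity bears directly on whether the regulator acts through the switch.

I would therefore not accept the sentence as written. Write instead, "Parallel evolution identifies fliM as a target of selection for increased soft-agar spreading in the deletion background." Before claiming specific compensation, reconstruct the fliM alleles in both the deletion parent and the wild type, and test whether they give a disproportionate gain in spreading rate when the regulator is missing.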